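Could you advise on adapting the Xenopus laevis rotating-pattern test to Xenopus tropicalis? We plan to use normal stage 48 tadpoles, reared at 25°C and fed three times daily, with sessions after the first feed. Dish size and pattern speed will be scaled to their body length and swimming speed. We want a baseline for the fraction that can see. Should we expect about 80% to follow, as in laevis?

Most colleagues would wonder whether smaller tadpoles can keep up with the pattern, but your scaling covers that.

I'd look instead at the gap between what you want, which is seeing, and what you count, which is seeing and travelling. Where a signal needs an accompanying event, the total comes out short by every case that lacks it. Bacterial geneticists who track gene duplications with an adjacent fluorescent marker, for example, miss all those that leave the marker behind.

You would miss every sighted tadpole that stays still. In laevis, satiety seems to cause just that, and the 80% figure applies to animals left unfed for about 24 hours. I suspect your baseline would be lower, and you might wrongly decide that tropicalis sees less well. It is only a suspicion, because the laevis rule comes from practice and can't be assumed to suit another species.

Settle it with a pilot. Split a clutch, keep one part on your present schedule, and move the others into clean, food-free medium for different periods, say 12 and 24 hours. The shorter fast matters because the laevis routine is for 16°C, and your warmer animals may get hungry sooner. Test without food, and record health, the fraction swimming in a scorable direction, and the fraction of those that follow. If satiety is interfering, fasting should raise the scorable fraction. In that case, adopt the shortest fast that leaves most animals swimming and healthy, use it for every group, and feed immediately after testing.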